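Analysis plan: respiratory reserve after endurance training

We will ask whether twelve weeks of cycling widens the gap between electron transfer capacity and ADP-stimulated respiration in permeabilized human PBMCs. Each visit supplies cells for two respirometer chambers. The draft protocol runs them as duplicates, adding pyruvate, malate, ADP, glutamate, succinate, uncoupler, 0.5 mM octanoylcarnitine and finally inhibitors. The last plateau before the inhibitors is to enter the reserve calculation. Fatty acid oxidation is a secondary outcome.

The chambers will run different protocols, because octanoylcarnitine added during uncoupled respiration can lower PBMC oxygen flux. Reserve is a small difference between large rates, so losing even a tenth of the uncoupled rate could erase it.

Chamber A will receive no octanoylcarnitine. We will record ADP-stimulated flux (P) on pyruvate, malate, glutamate and succinate, then titrate uncoupler to obtain electron transfer capacity (E). After subtracting antimycin-resistant consumption from both, we will calculate (E − P)/E and analyse each participant's change. An E clearly below P will prompt checks for inhibition, drift and incorrect uncoupler dosing.

Chamber B will stay coupled while receiving ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c, in that order. Fatty acid oxidation will be the flux after cytochrome c minus the low-malate flux.

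Evidence for the inhibition is limited to example traces. A pilot will therefore compare octanoylcarnitine and vehicle injections at the uncoupled plateau, expressing loss as 1 − (flux after/flux before) from antimycin-corrected readings close to the injection.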